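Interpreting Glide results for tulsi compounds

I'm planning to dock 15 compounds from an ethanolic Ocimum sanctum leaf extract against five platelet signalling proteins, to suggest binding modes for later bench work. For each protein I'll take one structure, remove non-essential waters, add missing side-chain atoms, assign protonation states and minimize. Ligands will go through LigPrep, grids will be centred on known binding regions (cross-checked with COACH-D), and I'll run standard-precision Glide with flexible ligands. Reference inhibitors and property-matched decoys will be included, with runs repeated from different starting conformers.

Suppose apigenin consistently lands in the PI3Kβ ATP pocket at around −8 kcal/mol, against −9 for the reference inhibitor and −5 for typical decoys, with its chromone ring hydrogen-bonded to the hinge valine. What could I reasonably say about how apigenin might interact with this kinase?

If I picture myself as apigenin entering this pocket, I am small, flat and nearly rigid. I shed some water, slide between the hydrophobic surfaces that normally sandwich adenine, and offer my carbonyl to the hinge valine's backbone NH.

Would I stay once the protein moves and water returns? Docking has frozen my surroundings, and repeating it from different conformers doesn't test that. To lose the pose, I would need the hinge to rearrange substantially or water to outcompete both my hydrogen bond and my buried ring contacts. But the hinge is relatively stable, I carry little strain, and related flavonoids bind PI3K ATP sites in this general way. My exposed hydroxyls will probably swap partners, and I might adopt a flipped orientation, but wholesale collapse seems unlikely.

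So I could reasonably say that docking predicts apigenin occupies the PI3Kβ ATP pocket, anchored by a chromone hydrogen bond to the hinge valine, consistent with ATP-competitive inhibition. Its separation from the decoys makes it a sensible bench candidate. The one kcal/mol gap from the reference is within scoring error, so I wouldn't infer comparable potency, selectivity or activity in platelets. A kinase assay at several ATP concentrations would test the proposal directly.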